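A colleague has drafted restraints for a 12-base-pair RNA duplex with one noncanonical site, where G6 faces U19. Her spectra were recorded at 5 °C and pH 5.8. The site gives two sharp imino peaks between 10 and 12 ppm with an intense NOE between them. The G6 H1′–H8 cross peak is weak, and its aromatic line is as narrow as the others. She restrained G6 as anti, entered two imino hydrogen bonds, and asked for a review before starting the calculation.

Keep the anti restraint and both hydrogen bonds, and run the calculation. She has described an ordinary G–U wobble.

A weak H1′–H8 peak and two upfield iminos can mislead when a guanine faces another guanine. Those bases can trade syn and anti roles in a Hoogsteen pair, which broadens the syn NOE and leaves one imino unbonded. Here the partner is uridine, so that swap does not apply. A wobble bonds both iminos to carbonyls and places them close together, which explains their shifts and their intense mutual NOE. The narrow lines also support taking the intensities at face value. She has no need for a modified duplex.

The remaining work is routine.

1. Confirm which imino belongs to which base using NOEs to the flanking pairs. The uridine imino is usually the more downfield of the two.
2. Check that the bonds run from the G6 imino to U19 O2 and from the U19 imino to G6 O6.
3. Calibrate nonexchangeable proton distances at a short mixing time against cytosine H5–H6, using r = 2.45 Å × (reference intensity / peak intensity)^(1/6). An anti H1′–H8 distance should come out near 3.7 Å. Give exchangeable protons wider bounds.
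4. Restrain both glycosidic torsions to a generous anti range. Use C3′-endo sugars wherever small H1′–H2′ couplings support them.
5. Apply the usual Watson–Crick restraints to the rest of the helix, leaving enough freedom for the local twist to adjust around the wobble.
6. Calculate an ensemble, inspect any recurring violations, and check that short proton contacts in the models correspond to observed cross peaks.

If those checks are satisfactory, she can report a single anti–anti wobble geometry.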